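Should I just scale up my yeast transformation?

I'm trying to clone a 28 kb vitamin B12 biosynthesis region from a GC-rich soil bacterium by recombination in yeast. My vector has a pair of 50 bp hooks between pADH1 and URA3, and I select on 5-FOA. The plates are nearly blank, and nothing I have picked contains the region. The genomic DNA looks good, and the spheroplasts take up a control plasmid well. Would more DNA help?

I would rebuild the vector first, since those short hooks probably recombine poorly. Don't lengthen them where they are, because that slot holds only about 130 bp. Use boundary arms of about 1 kb, oriented as in the genome:

left arm – pADH1 – unique cut site – URA3 – right arm

Cut at that site and keep using 5-FOA. Empty circles regain URA3 expression and are eliminated, while true recombinants lose the whole cassette and grow. This hasn't been widely tested, so check your survivors by PCR at both ends and the middle.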